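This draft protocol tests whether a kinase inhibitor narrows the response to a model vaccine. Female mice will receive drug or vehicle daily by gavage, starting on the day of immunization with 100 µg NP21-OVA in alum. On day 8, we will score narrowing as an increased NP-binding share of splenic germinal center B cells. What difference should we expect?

Your endpoint starts near its upper limit, where even substantial biological changes produce little movement. In a similar way, mice can behave normally after many neurons lose a receptor, possibly because the rest are enough for the task.

Here, 21 haptens per carrier should all but exclude OVA binders in vehicle controls. Expect little difference, even if the drug does narrow responses. Its real effect is unknown, so give it a contest to influence:

1. Replace the dense conjugate with ones carrying about 3 and 9 NP per OVA.
2. Confirm in untreated mice that both specificities appear, with opposite winners.
3. Stain drug and vehicle groups for both NP and OVA binding.
4. Compare dominant-to-subdominant ratios, which general narrowing should raise under both conjugates.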